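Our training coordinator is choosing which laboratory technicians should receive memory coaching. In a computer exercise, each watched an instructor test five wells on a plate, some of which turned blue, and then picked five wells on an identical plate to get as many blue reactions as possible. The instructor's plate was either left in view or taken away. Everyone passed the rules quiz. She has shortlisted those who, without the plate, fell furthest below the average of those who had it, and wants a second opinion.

First check whether each technician simply repeated the instructor's five wells. Ignore all-blue demonstrations, flag anyone matching the entire set on at least half the other rounds, and compare how common this is in each condition.

Taking the plate away can push a minority into copying everything, colourless wells included, however well they did on the quiz. Their totals suggest forgetfulness although they retained every position, so the shortlist may include people with excellent recall. Before assigning coaching, ask those flagged what they intended, and test whether they remember which wells changed colour.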